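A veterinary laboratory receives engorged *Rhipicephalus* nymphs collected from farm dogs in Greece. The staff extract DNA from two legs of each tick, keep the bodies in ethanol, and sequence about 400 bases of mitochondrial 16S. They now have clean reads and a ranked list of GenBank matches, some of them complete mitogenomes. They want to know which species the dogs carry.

Consider how a reference is made. Someone names a tick, sequences it, and deposits name and sequence together. BLAST compares only sequences, so a naming error passes through even at 100% identity. Sequencing the whole mitogenome cannot correct the name, and faulty assembly can affect a single region.

The name therefore needs outside support for the exact stretch amplified. Members of a species usually cluster, so align that stretch from the nymphs and several independently identified vouchers per species, then build a bootstrapped maximum-likelihood tree. Withhold references that join another species or lie far from their own until they are verified, since some may be real lineages.

Next, a species absent from the database cannot produce a rival hit. It follows that you must list every species plausible on Greek dogs, including synonyms, and fill any 16S gaps with vouchers.

Finally, another marker draws on other records, so COI can expose a mistake. Assign a species when both markers and morphology agree. Otherwise, keep the tick under a provisional name.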